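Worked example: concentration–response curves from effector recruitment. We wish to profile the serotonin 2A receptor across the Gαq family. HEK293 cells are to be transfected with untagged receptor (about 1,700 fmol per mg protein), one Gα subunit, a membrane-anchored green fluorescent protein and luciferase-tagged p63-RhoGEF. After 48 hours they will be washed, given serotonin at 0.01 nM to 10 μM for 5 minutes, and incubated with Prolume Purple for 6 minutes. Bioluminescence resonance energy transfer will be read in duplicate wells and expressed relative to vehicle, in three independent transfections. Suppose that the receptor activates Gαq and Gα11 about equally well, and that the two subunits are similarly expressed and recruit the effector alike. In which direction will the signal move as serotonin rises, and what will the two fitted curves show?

Activated Gαq or Gα11 binds p63-RhoGEF at the plasma membrane, bringing its luciferase close to the anchored fluorescent protein. Receptor activation therefore increases energy transfer.

If the curves looked convincing but proved wrong, the fault would have to be something that vehicle normalisation cannot reveal. One candidate is serotonin acting through the host cells' own receptors. To distort the result, these would need to activate the Gαq family on a scale approaching that of a receptor expressed at 1,700 fmol per mg. Native serotonin responses in HEK293 cells are generally weak, and any mediated by Gαs would not recruit this effector. A material contribution is unlikely, and cells lacking the transfected receptor would readily confirm that.

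A second candidate is endogenous Gαq and Gα11, which could add a shared component and make different subunits look alike. Overexpressed subunits normally dominate this readout, however, and the two are stipulated to behave equally, so that background would not change the predicted comparison.

The signal should therefore rise with serotonin, from the vehicle level at the lowest concentrations to a plateau at the highest. Against log concentration, Gαq and Gα11 should give nearly superimposable sigmoid curves, with similar maximal responses and similar EC50 values, roughly in the low to tens of nanomolar range. Those potencies describe this expression system and should not be read as binding affinities.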